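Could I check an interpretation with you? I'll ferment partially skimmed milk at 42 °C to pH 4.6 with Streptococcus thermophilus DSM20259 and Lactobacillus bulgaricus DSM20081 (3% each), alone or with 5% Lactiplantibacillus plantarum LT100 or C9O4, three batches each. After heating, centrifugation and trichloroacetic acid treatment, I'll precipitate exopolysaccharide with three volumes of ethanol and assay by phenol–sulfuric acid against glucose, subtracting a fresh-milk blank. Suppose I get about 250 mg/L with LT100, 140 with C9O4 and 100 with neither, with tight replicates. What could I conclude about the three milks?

You could conclude that the LT100 milk contains the most recoverable exopolysaccharide, about 2.5 times the starter-only level, while C9O4 gives a smaller rise, to about 1.4 times. Those amounts are in glucose equivalents.

I did wonder about the starters, since both species can make polysaccharide and phenol–sulfuric acid responds to sugar from any source. But you have measured their contribution. All three milks get the same starter inoculum, stop at the same pH and go through the same extraction, and the starters alone give 100 mg/L. That shared background cannot explain the extra 150 mg/L with LT100 or 40 mg/L with C9O4. The starters might make more when L. plantarum is present, but that would still be an effect of adding the strain, and it would matter only if you claimed which organism made the extra material.

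With tight agreement across independent batches, I would report that both strains increase the exopolysaccharide content of the fermented milk, with LT100 giving much the larger gain.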